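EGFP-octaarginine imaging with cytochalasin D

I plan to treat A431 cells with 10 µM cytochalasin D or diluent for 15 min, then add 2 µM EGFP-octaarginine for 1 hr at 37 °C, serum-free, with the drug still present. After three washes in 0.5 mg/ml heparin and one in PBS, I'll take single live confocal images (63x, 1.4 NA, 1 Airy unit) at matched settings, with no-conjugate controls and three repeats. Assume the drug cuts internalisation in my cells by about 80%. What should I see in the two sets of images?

A misleading outcome would be treated cells that look as bright as controls despite reduced entry. No-conjugate controls could not reveal the cause if it were conjugate stranded on the surface. Cytochalasin D produces retraction, folds and blebs, where bound material could resemble vesicles. To erase the difference, however, this residue would have to equal about 80% of the control's internal signal. Three heparin washes compete directly for octaarginine and should remove most accessible material, while an optical section under roughly a micrometre thick separates most remaining rim signal from the cytoplasm. Some ambiguous patches are plausible, but concealment of a fivefold reduction is unlikely.

A single plane also samples a rounded cell differently from a spread one, and retraction can crowd the remaining vesicles together. This could distort the measured ratio or make an occasional cell look bright, but it would need to concentrate signal about fivefold across the fields to hide the effect. Choosing planes through the nucleus by transmitted light keeps the comparison reasonable.

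Control images should therefore show numerous green cytoplasmic puncta, some perinuclear, with little nuclear or diffuse signal. Treated cells should look retracted or rounded and clearly dimmer inside, with far fewer puncta and perhaps some residual fluorescence at edges or blebs. No-conjugate cells should show only faint autofluorescence. The inhibition should be evident at matched settings, although single sections will not necessarily give exactly 20% of control intensity.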